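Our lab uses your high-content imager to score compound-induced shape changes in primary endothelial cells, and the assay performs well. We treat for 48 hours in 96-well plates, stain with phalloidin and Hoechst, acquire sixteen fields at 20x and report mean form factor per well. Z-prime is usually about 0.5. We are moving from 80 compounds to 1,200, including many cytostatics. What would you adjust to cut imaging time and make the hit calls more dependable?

I would try 10x with four fields per well, which covers the same area in a quarter of the frames. Reimage a few existing plates first to confirm that Z-prime and compound rankings hold. If they don't, subsample your 20x data to find the fewest fields needed.

Cytostatics leave fewer, larger cells with fewer neighbours, which can itself shift form factor, so:

- Report nuclear count, area and integrated Hoechst intensity alongside median form factor, flagging sparse wells.
- Run a seeding titration and reference cytostatics, then favour hits whose shape differs from controls of similar size and density.
- Normalise each plate to scattered DMSO wells, starting with a robust z-score cutoff of ±3.

Confirm hits with a dose response at 20x, adding a six-hour treatment to catch shape changes that precede growth effects.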